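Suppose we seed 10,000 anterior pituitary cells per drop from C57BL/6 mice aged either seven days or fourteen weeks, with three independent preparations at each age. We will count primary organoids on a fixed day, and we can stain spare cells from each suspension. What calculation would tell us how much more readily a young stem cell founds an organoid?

Write the count as N × f × e, where N is cells seeded, f is the measured SOX2-positive fraction, and e is yield per stem cell in that medium. Sharing a medium cancels its influence only if it scales both ages equally. Complete adult medium lowers neonatal e without detectably changing adult e, so the ratio shrinks. Therefore, split every preparation between complete medium and supplemented serum-free base containing 200 ng/ml RSPO1, 50 ng/ml EGF, 10 µM SB202190 and 100 ng/ml cholera toxin. Report count/N and count/(N × f) for both, and lead with the age ratios from the four-factor medium.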